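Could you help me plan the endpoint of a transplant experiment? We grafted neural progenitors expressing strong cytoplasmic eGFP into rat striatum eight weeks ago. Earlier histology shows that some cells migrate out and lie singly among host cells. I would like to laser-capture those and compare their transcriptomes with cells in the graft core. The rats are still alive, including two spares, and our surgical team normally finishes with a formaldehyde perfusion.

Ask the team to use sucrose in place of formaldehyde. Fixation would reduce the quantity and integrity of your scarce RNA, while freezing untreated brain would probably make isolated green cells hard to find. Sucrose-preserved tissue can retain usable eGFP fluorescence through dehydration. That experience comes from mouse microglia, so start with a spare rat.

1. Clear the blood with PBS, then perfuse 20% sucrose in PBS. Mice receive 20 ml of each, so scale up for rats.
2. Leave the brain in refrigerated 30% sucrose in PBS overnight.
3. Freeze in −40 °C isopentane and transfer to −80 °C.
4. Cut 8-µm sections onto glass, keep them at −80 °C and use them within two days.
5. Give slides one minute each in 70%, 95%, 100% and 100% ethanol, then two five-minute xylene baths.
6. Vacuum-dry for at least an hour and capture within the next three.

Proceed if migrating cells stand out when completely dry and the remaining tissue has good RNA integrity, ideally above RIN 8. Revisit fixation or rapid immunolabelling only if this pilot fails.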